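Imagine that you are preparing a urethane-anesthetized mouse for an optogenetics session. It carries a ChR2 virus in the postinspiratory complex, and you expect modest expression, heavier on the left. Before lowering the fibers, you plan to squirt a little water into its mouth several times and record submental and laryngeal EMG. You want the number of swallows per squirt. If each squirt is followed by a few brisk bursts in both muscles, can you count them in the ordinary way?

You can, and the reason lies in what triggers the bursts. There is a circumstance in which a mouse like this can mislead you. When you illuminate a postinspiratory complex with reduced, uneven ChR2 expression, both muscle groups can respond with the laryngeal peak ahead of the submental peak, and the response gets longer as the light stays on. Those events have to be kept out of a swallow count.

But look at where we are in this session. The fibers have not been lowered, and the stimulus is water. The reversed response is evoked by light, so whether it represents a partly engaged swallow generator or simple laryngeal activation makes no difference to this measurement. Water acts through the animal's own sensory pathways, and the swallows it produces are the very reference against which we judge optical responses.

You therefore need no series of pulse lengths and no extra category here. Mark the swallows as you normally would, enter zero for any squirt that evokes none, and divide the total by the number of squirts.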